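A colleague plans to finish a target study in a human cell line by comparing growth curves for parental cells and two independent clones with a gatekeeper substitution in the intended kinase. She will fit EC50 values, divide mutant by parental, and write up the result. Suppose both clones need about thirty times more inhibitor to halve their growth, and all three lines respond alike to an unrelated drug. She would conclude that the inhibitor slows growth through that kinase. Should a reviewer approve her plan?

The usual approach reads the EC50 ratio as a verdict on the target, and its flaw is that a gatekeeper substitution can alter the kinase's activity along with its drug binding. That matters when the cells fail to become resistant. Gatekeeper-mutant CDPK1 of Plasmodium falciparum, for example, resists inhibitor as a purified protein but has about half the normal activity, and parasites carrying it grow normally with unchanged or slightly greater sensitivity. Rejecting a target on such curves means relying on a confounded comparison.

Her conclusion would rest on thirtyfold resistance. Any sensitization from a weakened kinase would push the EC50 down, so it could not produce that rise. The agreement between clones and the unchanged response to the unrelated drug also show that the protection follows the allele and is specific. Her routine analysis is the right one, and it should run as follows.

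1. Test all three lines side by side in independent experiments, with matched seeding density, solvent concentration and exposure time.
2. Normalize each line to its own vehicle control, and use a dose range wide enough to define the mutant curves.
3. Fit a four-parameter logistic curve for each line, drug and experiment.
4. Within each experiment, subtract the parental log EC50 from that of each clone.
5. Average those differences for each clone and drug, calculate a 95% t interval, and back-transform to obtain the fold shift and its limits.
6. Present both clones, with the unrelated drug alongside the inhibitor.

She has no missing resistance to explain, so the write-up need not wait for measurements of the mutant's catalytic activity or a search for backup kinases. Approve the plan. With the shifts described, she should conclude that the inhibitor slows the parental cells through the intended kinase.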